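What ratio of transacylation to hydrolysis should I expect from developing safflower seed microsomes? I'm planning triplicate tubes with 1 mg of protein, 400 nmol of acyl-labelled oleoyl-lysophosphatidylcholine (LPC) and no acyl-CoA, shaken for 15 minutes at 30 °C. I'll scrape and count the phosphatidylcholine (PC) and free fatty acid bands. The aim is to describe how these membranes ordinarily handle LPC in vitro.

Best answer: Your ratio will come from one very strong treatment, with nothing gentler beside it. Yields often climb with treatment strength only until side effects overtake the benefit. An example from far away is frozen shrimp digestive gland, where thawing is enough to release nuclei. Adding detergent to help can leave fewer usable ones, probably by damaging those already freed.

Your strong treatment is the LPC, at almost thirty times the roughly 14 nmol/mg these membranes contain. You may well get mostly fatty acid and conclude that they scarcely transacylate. That direction comes from scant safflower evidence, with no established cause or cutoff, so I can't give you a ratio for 400 nmol.

Quantify the LPC in your own preparation and add no more than that, probably 11–14 nmol per tube. Include half, twice and five times the pool to see whether the split moves. Scrape diacylglycerol as well, because new PC probably feeds it. Near the native level, expect about 3:1 with diacylglycerol included, and nearer 2:1 without. If you also report nanomoles, correct for dilution by the membranes' unlabelled LPC, which at an equal addition means halving the stock specific activity.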